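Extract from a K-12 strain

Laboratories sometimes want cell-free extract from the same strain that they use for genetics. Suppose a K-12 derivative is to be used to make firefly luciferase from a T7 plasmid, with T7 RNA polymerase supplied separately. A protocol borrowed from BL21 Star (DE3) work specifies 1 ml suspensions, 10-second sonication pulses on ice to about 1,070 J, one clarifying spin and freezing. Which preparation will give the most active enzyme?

The borrowed protocol sacrifices yield even in its original strain. In BL21 Star (DE3), about 1,070 J/ml is over-sonication, and the resulting extract makes more protein after run-off, a warm incubation followed by a second spin. The same is true of Rosetta-gami B (DE3) pLacI. The habit of deciding on run-off by strain misses this dependence on energy. At about 540 J/ml, those strains generally do well without it, apart from Rosetta-gami making sfGFP.

The rescue may be only partial, and it remains to be seen whether K-12 responds in the same way. Energy and run-off should therefore be tested together, using luciferase itself, since the best treatment can differ between proteins.

1. From one harvest, sonicate some 1 ml suspensions to about 540 J and others to about 1,070 J, on ice in 10-second pulses.
2. Clarify each lysate and divide the supernatant into three portions.
3. Freeze the first without further handling.
4. Centrifuge the second at 12,000 RCF for 10 minutes at 4°C, and freeze its supernatant.
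5. Keep the third at 37°C for 1 hour, centrifuge it in the same way, and freeze its supernatant.
6. Run identical reactions with the six extracts and measure luminescence. Repeat with a fresh harvest.

The second portion is included because the spin might be doing all the work, by removing debris or aggregated protein. It is also possible that incubation helps dispose of interfering nucleic acids.

Where both energies benefit from run-off, build it into the protocol, and where neither does, leave it out. Where the spin matches the full treatment, keep only the spin. Where only the high-energy lysate benefits, adopt that combination only if it consistently outperforms the moderate-energy extract. If it does not, sonicate at 540 J/ml and use run-off solely to rescue batches that receive too much energy.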